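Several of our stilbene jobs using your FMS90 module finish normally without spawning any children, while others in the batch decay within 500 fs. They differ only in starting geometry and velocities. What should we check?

Most likely those trajectories simply haven't reached a crossing yet. Stilbene can linger on S1, especially from trans, where a small barrier delays twisting for picoseconds or longer.

Plot the central torsion, S1/S0 gap and coupling for a quiet run and a decaying one. If the gap stays large, nothing is wrong, and you can restart for another 1 to 2 ps. If it closes but the coupling peaks just below CSThresh, halve that threshold and rerun one case, shortening the step if the peaks are narrow. If the threshold is crossed, check FailSpawn.log for overlap or energy rejections. For overlap rejections, check that OMax is about 0.4 to 0.6, since it sets both the minimum overlap with the parent and the maximum with existing functions.

Also confirm that each job reached its requested time and started on the bright state, since roots can swap between geometries. Keep valid nonspawning runs in your averages, because dropping them shortens the lifetime.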